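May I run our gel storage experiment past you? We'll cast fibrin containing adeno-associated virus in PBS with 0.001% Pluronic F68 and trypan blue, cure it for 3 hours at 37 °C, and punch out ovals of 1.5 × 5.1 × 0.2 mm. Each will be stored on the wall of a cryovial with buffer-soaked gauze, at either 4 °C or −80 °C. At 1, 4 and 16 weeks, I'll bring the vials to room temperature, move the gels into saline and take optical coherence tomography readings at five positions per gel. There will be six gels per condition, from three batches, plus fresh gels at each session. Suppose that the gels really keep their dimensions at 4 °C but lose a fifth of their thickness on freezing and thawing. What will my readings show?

Optical coherence tomography locates the top and bottom of the gel from backscattered light, so it measures thickness without pressing on anything. Fibrin scatters well enough to stand out in saline, and axial resolution is typically around 5–10 μm. A fifth of your 200 μm is 40 μm, which is comfortably measurable.

I do wonder about lifting such soft gels off the vial wall, since stretching fibrin can squeeze water out and thin it. But to mimic your result, that would have to happen consistently to the frozen gels and spare the refrigerated ones. Both sets sit on the same surface, warm to room temperature and get the same transfer, and your fresh gels are moved into saline too. Gentle lifting is also unlikely to leave a whole gel a fifth thinner. An occasional tug would give an odd position or an outlying gel, which five readings on each of six gels should reveal. So I'd expect handling to add only a little scatter.

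Your fresh and 4 °C gels should read about 200 μm at every session, assuming the usual refractive index correction, and the −80 °C gels about 160 μm. That gap should be there at week 1 and look much the same at weeks 4 and 16, because each gel is frozen and thawed just once. Average the five positions for each gel and compare within batches, and it should stand out clearly.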